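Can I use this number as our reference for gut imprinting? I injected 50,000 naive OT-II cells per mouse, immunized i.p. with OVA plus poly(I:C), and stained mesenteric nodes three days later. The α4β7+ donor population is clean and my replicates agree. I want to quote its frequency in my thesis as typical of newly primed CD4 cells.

You would probably overstate early gut homing. Compared with 5,000 OT-II cells, inputs of 50,000–200,000 give a higher α4β7+ fraction on day 3, even though you might expect competition to lower it. Repeat with 5,000, 50,000 and 200,000 cells, keeping immunization fixed, and stain nodes on days 3 and 5. Estimate the bias as the high-dose percentage minus the low-dose percentage, with a confidence interval. It fades by day 5, so checking only then would miss it. Base your reference on the smallest transfer that gives enough events.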